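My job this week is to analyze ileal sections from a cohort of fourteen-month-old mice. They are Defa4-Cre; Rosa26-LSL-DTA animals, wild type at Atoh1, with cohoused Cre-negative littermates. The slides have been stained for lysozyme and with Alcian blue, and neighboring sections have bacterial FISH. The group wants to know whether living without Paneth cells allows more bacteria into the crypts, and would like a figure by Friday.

Old mice with this driver make me think of the Atoh1 floxed cross, where loss can extend to other small intestinal secretory lineages with age while the colon stays intact. That involves deleting a gene those lineages all need. The proposed explanation, still untested, is that surviving recombined cells act as stem cells and establish mutant crypts.

These animals have intact Atoh1, and Cre switches on diphtheria toxin A, which kills the cell expressing it. A stem cell that happened to recombine would die and be replaced by its neighbors. It should leave no clone incapable of making goblet or enteroendocrine cells. I can treat this as ordinary Paneth ablation.

I will blind the slides, confirm depletion by counting lysozyme-positive cells in well-oriented crypts, and review the Alcian blue for routine morphology. Then I will calculate the fraction of crypts containing bacteria for each mouse and compare genotypes, accounting for cage. If ablation is efficient, I will report any difference as a consequence of long-term Paneth depletion.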